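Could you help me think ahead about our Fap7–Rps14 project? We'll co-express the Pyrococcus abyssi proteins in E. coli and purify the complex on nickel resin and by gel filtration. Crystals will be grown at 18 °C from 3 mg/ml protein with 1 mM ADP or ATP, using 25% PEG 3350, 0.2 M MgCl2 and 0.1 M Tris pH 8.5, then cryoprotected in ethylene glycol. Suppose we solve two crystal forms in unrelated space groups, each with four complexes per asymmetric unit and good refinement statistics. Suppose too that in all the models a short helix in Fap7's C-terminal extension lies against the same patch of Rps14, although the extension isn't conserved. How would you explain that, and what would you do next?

The natural reading is that the helix is a real part of the Rps14 binding interface in P. abyssi. A short terminal helix can be pushed into place by crystal packing, but that would require neighbouring molecules to impose the same contact on eight crystallographically independent copies in two unrelated lattices. Those copies have different surroundings, so packing is a very unlikely explanation. Poor conservation is no contradiction, since lineages often add their own contacts around a conserved core, and extra ones could help stabilise a hyperthermophile's complex.

Next I would measure what the helix contributes. Identify its buried residues, then make a helix deletion and a few substitutions on its contact face. Confirm that the variants fold, and compare Rps14 binding with wild type in ADP and ATP, along with ATPase activity. Because the core interface may keep the complex together, dissociation rates or thermal stability will tell you more than co-purification alone.

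The straightforward reading holds: this is a genuine, probably lineage-specific contact, and the mutants will tell you how much it matters.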